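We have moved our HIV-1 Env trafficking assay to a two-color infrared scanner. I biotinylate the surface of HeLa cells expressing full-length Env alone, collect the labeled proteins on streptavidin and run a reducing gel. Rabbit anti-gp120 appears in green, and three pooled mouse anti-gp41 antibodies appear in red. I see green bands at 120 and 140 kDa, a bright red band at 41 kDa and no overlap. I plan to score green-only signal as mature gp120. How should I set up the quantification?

Identify the 140 kDa band before scoring it, because it is probably uncleaved gp160. Overlap requires your red antibodies to recognize precursor, and a pool can light up free gp41 without doing so. Your rule would then score every precursor molecule as mature.

Stain a second membrane with 2F5 at 2 µg/ml and an anti-human secondary, provided your Env has this membrane-proximal external region epitope. Include a pull-down from Env-negative cells and a matched amount of authentic gp160. Dim but specific staining of the upper band, sparing the lower, supports precursor. Absent staining is interpretable only if the standard is visible.

Back this up with complete PNGase F digestion of denatured, reduced eluate. Green products near 60 and 90 kDa indicate gp120 and precursor, while glycoforms should merge near 60 kDa. A GNA lectin blot favoring the upper band adds support, though host glycoproteins can interfere.

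If precursor is supported, estimate cleavage as lower/(lower + upper) entirely within the green channel, below saturation and after background subtraction. How widely pools fail this way is unknown, so test yours against the standard too.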